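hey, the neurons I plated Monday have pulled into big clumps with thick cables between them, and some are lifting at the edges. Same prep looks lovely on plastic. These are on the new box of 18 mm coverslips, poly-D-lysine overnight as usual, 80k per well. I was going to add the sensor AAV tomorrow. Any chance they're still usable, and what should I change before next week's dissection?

The new glass is probably holding the coating poorly, since the prep is happy on plastic. Clumped, lifting cultures rarely recover, so save the AAV for coverslips with flat, attached patches, or test expression on the plastic wells.

For next week, soak the coverslips in 1 M HCl at 55°C for four hours or overnight, rinse thoroughly in water, then ethanol, and dry sterile. Coat overnight with fresh 0.1 mg/mL poly-D-lysine in borate buffer, pH 8.5, and wash three times with water. If the coating solution beads up, the glass needs more cleaning, ideally with plasma.

Keep 80k per well and compare washed, unwashed and any old-box coverslips. If washed ones still clump, add 5 µg/mL laminin or switch lots. A few precoated coverslips would protect next week's experiment.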